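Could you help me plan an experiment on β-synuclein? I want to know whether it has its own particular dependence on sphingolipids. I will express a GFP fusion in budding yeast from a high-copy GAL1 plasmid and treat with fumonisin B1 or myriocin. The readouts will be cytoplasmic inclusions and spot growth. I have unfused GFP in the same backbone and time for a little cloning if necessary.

Use the cloning time to make a plasma membrane version of GFP. In this expression system, either drug sends anchored GFP into inclusions in most cells while unfused GFP remains diffuse. On fumonisin B1, anchored GFP also makes cells grow much worse. Since β-synuclein can bind membranes, a difference from unfused GFP would leave you unable to say whether its identity matters at all.

1. Fuse the Ste18 tail to the C terminus of GFP. In untreated wild-type yeast, expect fluorescence at the cell edge and normal growth.
2. Prepare strains with anchored GFP, unfused GFP, β-synuclein-GFP and empty vector. Unfused GFP accounts for expressing the tag, and empty vector shows the slowing that each drug causes alone. Check by immunoblot that the three proteins accumulate to similar levels.
3. Split each strain among solvent, 5 µM fumonisin B1 and 1 µM myriocin.
4. Image after 6 hours of galactose induction, and record the proportion of fluorescent cells containing inclusions.
5. Spot tenfold dilutions on galactose plates with the same treatments. Score them after 3 days at 30°C.
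6. If anchored GFP and β-synuclein both impair growth, start by matching their measured abundance. Calculate treated growth divided by untreated growth for each, and regard only an additional β-synuclein defect as potentially specific. This may not cleanly separate the effects, because the proteins need not act through the same mechanism.

Reach one verdict for inclusions and another for growth, since they may disagree. Where anchored GFP reaches the membrane and is unaffected while β-synuclein responds, you have a stronger case for a particular dependence. Where the two respond alike, report the response as shared with a membrane-anchored control.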